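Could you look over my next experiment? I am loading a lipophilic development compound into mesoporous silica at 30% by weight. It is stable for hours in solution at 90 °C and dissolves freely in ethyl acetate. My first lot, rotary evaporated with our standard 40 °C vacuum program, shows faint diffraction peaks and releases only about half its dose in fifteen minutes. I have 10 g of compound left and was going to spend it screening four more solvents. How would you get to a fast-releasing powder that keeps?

I would postpone the screen and test evaporation temperature, which can matter more than solvent. At 40 °C your solution probably saturates while much of the compound is still unadsorbed, leaving crystals. Hot solvent should hold it in solution longer, and your compound can take the heat.

First, prepare two flasks, each with 2.4 g of compound dissolved in 100 mL of ethyl acetate, plus 5.6 g of silica. Run one on your standard program as the control.

Second, run the other at atmospheric pressure, vented, at about 50 rpm, with the bath hot enough to boil the solvent at 77 °C. Continue until you see no liquid, which may take half an hour. Leaving the pump off is the essential part, because vacuum lowers the boiling temperature whatever the bath reads.

Third, finish both powders below 10 mbar for 30 minutes and measure residual solvent. There is no established best temperature for this drying, so record yours.

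Fourth, look for crystals with calorimetry and X-ray diffraction together, as calorimetry alone can overlook small amounts. Repeat after eight weeks in closed vials at 40 °C and 75% humidity.

Fifth, even if both look amorphous, record non-sink dissolution over two hours so that any precipitation shows. Square the difference in percent released at each time point and average these to get D. Then f2 = 50 log10[100/√(1 + D)], and anything under 50 indicates different profiles.

Finally, settle the loading. If the hot lot contains crystals or develops them, use your remaining compound to try 25% and 20%, again at the boil.

Please keep the control. Support for this approach is limited to fenofibrate on a single silica at bench scale, and the explanation is an inference, so your compound needs its own confirmation.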